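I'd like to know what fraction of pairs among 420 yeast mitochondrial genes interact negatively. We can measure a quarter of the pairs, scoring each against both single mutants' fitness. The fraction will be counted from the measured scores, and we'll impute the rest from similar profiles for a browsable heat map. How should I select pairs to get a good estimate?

Slow growth of mitochondrial mutants might seem likely to inflate the count, but your scores already account for single-mutant fitness.

Then there is the sparse table, filled in by resemblance. Scattered measurements leave any two genes few common partners, which probably makes similar genes harder to recognize. With half or more missing, a random panel crossed against everything can therefore impute better, although reports conflict and anyone relying on predictions should check by masking a dense map both ways.

For that to damage a conclusion, however, imputed values must feed into it. Your heat map may suffer, but your fraction comes entirely from measurements, and a simple random sample estimates it without selection bias.

So scatter as usual. List all 87,990 pairs, draw a quarter with equal probability, and report the proportion that pass your threshold for a negative interaction, with a confidence interval.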